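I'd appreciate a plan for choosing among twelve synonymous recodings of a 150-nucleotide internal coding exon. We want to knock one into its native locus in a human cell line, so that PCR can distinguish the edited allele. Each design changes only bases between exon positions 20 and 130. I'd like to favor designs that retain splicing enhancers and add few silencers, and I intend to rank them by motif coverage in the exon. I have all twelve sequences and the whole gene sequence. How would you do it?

Real human internal coding exons tend to stand out from their surroundings. They have more enhancers and fewer silencers than pseudo-exons, which are intronic stretches with plausible but apparently unused splice sites, and their flanks show the reverse. When the job is to tell those two classes apart at different loci, exon-only coverage loses information, particularly for silencers. The better score is then (De − Di) / max(De, Di), with De the fraction of exonic positions covered by motifs and Di the fraction in the flanking introns.

Your edits all fall between positions 20 and 130 of one exon, so the twelve designs have identical flanks. For any given motif list, Di is the same throughout. Below that fixed value the score is De/Di − 1, and above it the score is 1 − Di/De. Neither falls as De rises, so including the introns could not move one design ahead of another. Your intended method loses nothing.

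Here is how I would carry it out:

1. Write out the sense strand of the original exon and of each design. Remove 3 nucleotides from both ends, leaving 144.
2. Use ESEcomb and ESScomb, the combined lists of six-nucleotide enhancer and silencer motifs.
3. Slide along each sequence one nucleotide at a time, marking all six positions wherever a listed motif matches. Keep the two lists separate, and count a position only once where matches overlap.
4. Divide each number of marked positions by 144 to get enhancer coverage and silencer coverage.
5. Put the designs in descending order of enhancer coverage and, separately, ascending order of silencer coverage. Include the original exon in both tables so that losses and gains are easy to see.

Choose the design that best preserves the original enhancer coverage while adding the least silencer coverage, and order its repair template.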